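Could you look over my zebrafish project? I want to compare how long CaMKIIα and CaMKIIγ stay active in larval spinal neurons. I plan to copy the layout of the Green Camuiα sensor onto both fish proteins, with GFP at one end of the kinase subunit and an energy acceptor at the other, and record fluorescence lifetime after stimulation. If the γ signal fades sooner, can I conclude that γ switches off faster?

First establish that both sensors form full complexes. CaMKII prolongs its activity by phosphorylation between neighbouring subunits, so poor assembly could masquerade as fast shutoff. In cleared HEK293 lysate, Green Camuiα runs at full size, but its β counterpart gives a large fraction of smaller species. Whether your fish constructs do likewise, and whether that would change their signals, is unsettled.

1. Express each sensor in larvae and, separately, the same isoform carrying GFP alone.
2. Make extracts, clear them by centrifugation, and blot supernatant and pellet for GFP.
3. Run the supernatants on a Superose 6 size-exclusion column with fluorescence detection. GFP-tagged CaMKIIα marks full complexes, and later peaks are smaller species.

If the blot shows fragments, address cleavage and repeat. If most protein pellets, or sensor and reference both elute late, change the extraction and test untagged kinase with a CaMKII antibody. If only the intact sensor is late, try other linkers or tag positions and retest. Once both pairs are intact and full size, calibrate with calmodulin-binding and phosphorylation-site mutants, then compare decay.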